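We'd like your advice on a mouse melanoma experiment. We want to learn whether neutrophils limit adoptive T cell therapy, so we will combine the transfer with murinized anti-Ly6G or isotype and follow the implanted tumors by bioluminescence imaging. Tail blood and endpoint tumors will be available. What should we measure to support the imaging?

Measure absolute numbers of both neutrophils and monocytes. In TPA-induced mouse dermatitis, this antibody clears neutrophils but also boosts blood monocytes, and a neutrophil-only check would miss that if your mice respond similarly.

Run bead-based counts against isotype controls on blood a day after each dose and on final tumors, gating without Ly6G. If depletion works and monocytes hold steady, proceed. If they increase, repeat with the less efficient rat 1A8 and its isotype, confirming tumor neutrophil depletion and unchanged monocytes. Then credit neutrophils only if imaging agrees across both regimens.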